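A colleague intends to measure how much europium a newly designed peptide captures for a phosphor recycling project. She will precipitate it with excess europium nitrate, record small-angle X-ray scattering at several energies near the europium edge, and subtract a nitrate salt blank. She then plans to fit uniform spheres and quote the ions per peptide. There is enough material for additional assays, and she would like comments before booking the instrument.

The plan needs a chemical cross-check. With one short lanthanide-binding peptide aggregated in excess terbium chloride, a uniform-sphere fit returns about ten times too many ions, despite blank subtraction. Resonant scattering registers locally concentrated metal whether bound or free, and that model can credit it only to peptide. Neither the overcount nor its correction is established for her peptide in europium nitrate.

She should divide one preparation, using half for the planned scattering analysis. She should pellet the remainder, wash it briefly, and measure europium by optical emission spectroscopy (ICP-OES) and peptide by ultraviolet absorbance.

If the two molar ratios agree, her simple model is adequate for this count. A much larger scattering ratio would suggest that it overcounts firmly bound metal. In that event, she should try spheres made of peptide–europium complex, peptide-free salt and water, fitting the nonresonant, cross and resonant terms jointly. She should then take the ratio from the complex alone and check it against the pellet. My recommendation is to book the instrument and add the pellet assay.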